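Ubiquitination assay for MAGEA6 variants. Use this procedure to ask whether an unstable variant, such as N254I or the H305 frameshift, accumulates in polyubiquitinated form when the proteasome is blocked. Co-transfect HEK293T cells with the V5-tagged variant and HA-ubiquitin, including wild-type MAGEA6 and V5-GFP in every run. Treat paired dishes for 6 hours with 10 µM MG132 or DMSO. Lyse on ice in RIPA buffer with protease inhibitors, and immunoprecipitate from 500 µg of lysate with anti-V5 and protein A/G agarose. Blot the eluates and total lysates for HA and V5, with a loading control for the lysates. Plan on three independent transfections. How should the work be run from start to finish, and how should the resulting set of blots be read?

A variant that is ubiquitinated and rapidly degraded should be scarce in DMSO and accumulate, along with its conjugates, in MG132. The main question is whether the HA signal could belong to a binding partner, since MAGEA6 associates with the ubiquitin ligase TRIM28. RIPA buffer and thorough washing remove many partners, and the V5 blot offers a check, because only covalent modification shifts the tagged protein upward. Where attribution remains doubtful, repeat with lysate boiled in 1% SDS and diluted tenfold.

Transfect matched dishes with equal DNA, confirming that the frameshift construct retains an in-frame tag. After 24–48 hours, treat for 6 hours. Wash in cold PBS and lyse, including 10–20 mM fresh N-ethylmaleimide to preserve ubiquitin chains. Clarify, measure protein and reserve input samples. Incubate 500 µg with anti-V5 overnight at 4 °C, capture on beads, wash four times in RIPA and elute in hot sample buffer. Run gradient gels and take unsaturated exposures, using a detection reagent that avoids the antibody heavy chain.

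Read the inputs first. Loading should be even, and total HA conjugates should rise with MG132 for every construct, confirming inhibition. The V5 band of an unstable variant should recover. If it does not, check the insoluble pellet.

Then read the eluates, using V5-GFP as background and wild type as the reference. Compare HA signal both per equal input and relative to recovered V5, since more captured protein alone gives more smear.

A variant accumulates in polyubiquitinated form if MG132 strengthens an HA smear above its unmodified size, clearly beyond the GFP control and supported by higher V5 species, across the three transfections. More HA per unit of V5 than wild type indicates heavier ubiquitination.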